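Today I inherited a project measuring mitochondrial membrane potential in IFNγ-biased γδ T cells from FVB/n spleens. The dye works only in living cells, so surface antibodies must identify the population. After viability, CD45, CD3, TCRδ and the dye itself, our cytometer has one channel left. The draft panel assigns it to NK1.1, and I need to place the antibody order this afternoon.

That channel should go to CD27. NK1.1 tracks IFNγ-biased CD27⁺ cells in C57BL/6J, yet in FVB/n it leans toward the CD27⁻ IL-17-biased population, so I might measure the wrong cells' mitochondria. I will read the dye in all CD27⁺ γδ T cells, using a fluorescence-minus-one cutoff and no NK1.1 condition. The evidence for this switch is limited and comes from lung and lymph nodes. For spleen, I will first sort some CD27⁺ and CD27⁻ cells, stimulate them and confirm their bias by IFNγ and IL-17A staining.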